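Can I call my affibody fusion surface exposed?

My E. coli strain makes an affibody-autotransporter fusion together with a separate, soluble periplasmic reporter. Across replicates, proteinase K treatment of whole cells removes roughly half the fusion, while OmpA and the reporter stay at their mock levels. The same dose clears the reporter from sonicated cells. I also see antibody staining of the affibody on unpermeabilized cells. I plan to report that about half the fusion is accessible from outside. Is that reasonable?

Yes, go ahead. A halved band is misleading when the fusion makes cells permeable and the enzyme digests it internally, something OmpA alone can miss. Your reporter rules that out here. It is soluble, sits in the periplasm of the same cells and is demonstrably digestible, yet none of it was lost. There is therefore no meaningful background loss to allow for, and the ordinary comparison of treated and mock bands applies. Report roughly half as accessible, describe the densitometry as semi-quantitative, and show your staining as confirmation.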